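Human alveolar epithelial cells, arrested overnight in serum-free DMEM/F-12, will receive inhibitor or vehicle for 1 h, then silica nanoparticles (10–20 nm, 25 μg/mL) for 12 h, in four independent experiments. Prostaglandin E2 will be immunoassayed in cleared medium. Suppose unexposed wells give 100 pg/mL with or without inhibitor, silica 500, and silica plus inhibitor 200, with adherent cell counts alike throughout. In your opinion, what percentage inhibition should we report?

The immunoassay responds to prostaglandin E2 in the medium, including the basal output that occurs without silica. That baseline is 100 pg/mL with or without inhibitor, so it can be subtracted from both exposed conditions. An inactive inhibitor would leave the exposed wells near 500 pg/mL.

Particles of 10–20 nm may survive ordinary clearing and could adsorb analyte or disturb the assay. However, prostaglandin E2 and silica are both negatively charged at culture pH, assay buffers normally contain blocking protein, and both exposed conditions contain the same modest particle dose. Interference would have to change greatly with inhibitor to create a 300 pg/mL gap, which is unlikely. The unchanged baseline also argues against the inhibitor itself distorting the assay.

Cell loss could lower output without any pathway inhibition, particularly as silica is more toxic without serum. Explaining this fall would require losing more than half of the producing cells, which the similar adherent counts argue strongly against.

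Silica therefore adds 400 pg/mL with vehicle and 100 pg/mL with inhibitor, giving (400 − 100)/400, or 75% inhibition of silica-induced prostaglandin E2 release. That is the figure to report, calculated within each of the four experiments and shown with the raw concentrations. The alternative of 60% describes the fall in total concentration, including basal output that the inhibitor did not affect.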